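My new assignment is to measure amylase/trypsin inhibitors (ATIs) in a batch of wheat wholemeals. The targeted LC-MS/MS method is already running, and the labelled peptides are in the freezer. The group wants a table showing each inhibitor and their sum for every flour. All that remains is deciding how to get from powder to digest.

I'm tempted to maximise protein yield, which points to hot propanol/Tris/DTT and then acetone precipitation. But my table is about ATIs, and some wheat flours give a larger sum with gentle ammonium bicarbonate. In those, the propanol route falls well short on 0.19, 0.53 and WASI and wins only on WCI. It could distort both my totals and my profiles.

So I'll start from 50 mg of flour and 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8, extract for 30 minutes at 22°C, and spin for 25 minutes at 3,550 × g. Then I'll repeat on the pellet and vacuum-dry both supernatants together.

Other groups don't all get the same answer, which makes triplicates of both workflows on a typical flour worth the effort. I'll compare them per gram of flour, corrected for the fraction carried forward, watching those four inhibitors and the sum. If bicarbonate comes out ahead, I'll prepare the whole batch that way.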